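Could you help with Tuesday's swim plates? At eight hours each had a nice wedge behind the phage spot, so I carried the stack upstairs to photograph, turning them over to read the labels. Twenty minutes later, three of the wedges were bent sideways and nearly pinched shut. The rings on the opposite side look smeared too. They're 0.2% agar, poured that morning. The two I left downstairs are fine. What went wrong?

The agar almost certainly slid when you turned the plates over. At 0.2% it is barely a gel, especially when freshly poured, so tipping drags the whole pattern with it. That explains both the bent wedges and the smeared rings, and twenty minutes is too short for regrowth to do it.

Those three won't recover, so use the two downstairs for measurements. Next time, keep the plates lid up throughout, label the side of the base, and photograph them where they grow or carry them in one layer on a level, rigid tray.

If they have to travel regularly, use 0.25 to 0.3% agar and let it set for several hours. The rings will spread more slowly, so allow extra time and keep one concentration across any comparison.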